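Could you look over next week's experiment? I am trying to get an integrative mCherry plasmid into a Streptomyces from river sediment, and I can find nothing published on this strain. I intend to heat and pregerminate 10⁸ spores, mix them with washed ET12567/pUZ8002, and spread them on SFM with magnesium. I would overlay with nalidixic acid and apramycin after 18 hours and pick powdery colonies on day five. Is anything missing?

Your biggest gamble is using only SFM, which can fail outright with an unfamiliar strain.

1. Split the matings between SFM and casein starch agar, each containing 10 mM MgCl₂. Make the second with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7.
2. On each, compare your donor with S17-1. It methylates DNA but may deliver upwards of ten times more. These preferences are poorly charted, so test all four pairings.
3. Watch for ten days minimum. Pick wet-looking, sporeless colonies too, since true exconjugants can regain their powder on selective plates lacking added magnesium and calcium.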